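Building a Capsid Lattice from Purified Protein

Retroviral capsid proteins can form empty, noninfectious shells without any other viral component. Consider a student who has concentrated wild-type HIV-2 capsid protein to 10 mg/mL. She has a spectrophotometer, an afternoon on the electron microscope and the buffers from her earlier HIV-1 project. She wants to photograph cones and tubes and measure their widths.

Her most important choice is the anion. Sodium chloride, customary for HIV-1, leaves HIV-2 capsid protein unassembled even at 3 M with the cofactor inositol hexakisphosphate (IP6). In 1 M potassium glutamate, assembly begins within minutes. She should incubate 200 µM protein in that salt, with 1 mM IP6 and 50 mM HEPES, for an hour at 37 °C. Cones and tubes call for pH 7.0, as the acidic HIV-1 conditions chiefly yield spheres here. Because findings differ among laboratories, she should try both salts and inspect the products microscopically.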